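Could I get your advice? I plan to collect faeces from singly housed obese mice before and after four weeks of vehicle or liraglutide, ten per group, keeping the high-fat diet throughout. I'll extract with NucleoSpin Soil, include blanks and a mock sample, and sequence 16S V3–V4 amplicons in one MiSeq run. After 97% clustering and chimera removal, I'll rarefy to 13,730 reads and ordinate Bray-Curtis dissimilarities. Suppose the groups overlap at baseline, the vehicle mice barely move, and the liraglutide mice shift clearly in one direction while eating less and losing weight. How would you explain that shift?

My first reading is that liraglutide treatment changed the faecal community. The groups started alike, and the vehicle mice shared the diet, dosing and passage of time without moving much. Single housing rules out a shared cage driving the pattern, and one sequencing run with blanks and a mock makes a technical explanation unlikely.

What gives me pause is that the treated mice also ate less. Could that undo the result? It would if reduced intake were an independent difference between the groups, but here it is a consequence of the drug, so it is one of the routes by which treatment could work. It only limits what you can say about mechanism. Less food changes the nutrients and bile reaching the gut bacteria, while liraglutide also slows gastrointestinal transit, and weight loss changes the host's metabolism. Any of these could shift relative abundances, and there is no need to suppose that an injected peptide acts on the bacteria themselves.

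I'd back up the ordination by testing the treatment-by-time effect, respecting the repeated samples from each mouse. A pair-fed vehicle group would be needed only if you wanted to claim an effect beyond that of eating less.

So the reading holds: liraglutide shifted community composition in obese mice on an unchanged diet, most plausibly through reduced intake and altered gut physiology, in proportions that this experiment doesn't separate.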